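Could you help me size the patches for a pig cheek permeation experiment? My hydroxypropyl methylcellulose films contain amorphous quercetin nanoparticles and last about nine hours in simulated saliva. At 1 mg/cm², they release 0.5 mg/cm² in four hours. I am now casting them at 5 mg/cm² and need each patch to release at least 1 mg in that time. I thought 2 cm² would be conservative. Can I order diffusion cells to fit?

Wait before ordering, because the stronger film may release fewer milligrams. Amorphous particles can dissolve faster than drug escapes a persistent gel, probably causing precipitation inside. Provisionally allow for a few percent release: 3% of your 10 mg patch is just 0.3 mg.

The evidence comes from one particle system, so measure both loadings side by side. If released mass drops, recast in a faster-disintegrating matrix such as hydroxypropyl starch before trying plasticizers or additives. Then calculate patch area as 1 mg divided by the measured four-hour release per cm².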